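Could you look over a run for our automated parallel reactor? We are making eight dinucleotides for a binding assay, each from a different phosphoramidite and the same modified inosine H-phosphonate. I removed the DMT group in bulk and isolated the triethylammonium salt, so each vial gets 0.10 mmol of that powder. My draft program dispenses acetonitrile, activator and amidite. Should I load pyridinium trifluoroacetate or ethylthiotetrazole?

I would load neither, and put the acid and pyridine steps back into the program. Besides removing DMT, they can make a poorly soluble triethylammonium salt dissolve in acetonitrile. If your powder stays suspended, all eight couplings could suffer, whichever activator you dispense and however much you use.

1. Give each vial 1.2 mL of dichloromethane, 18 µL of water and 1.2 mL of 6% dichloroacetic acid in dichloromethane. Mix for 10 minutes.
2. Dispense 145 µL of pyridine, evaporate, and dry down three times from anhydrous acetonitrile.
3. Leave out any cartridge cleanup or extraction. The pyridinium dichloroacetate left behind probably activates the amidite.
4. Add 0.25 mL of anhydrous acetonitrile and pause to confirm dissolution.
5. Deliver 0.13 mmol of amidite in 0.75 mL of acetonitrile and mix for 10 minutes at room temperature.
6. Oxidize with 0.30 mmol of tert-butyl hydroperoxide for 30 minutes.

Experience with this is narrow, so run one vial first. Check that its protecting groups survive and that phosphorus NMR shows the phosphite near 140 ppm before oxidation.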